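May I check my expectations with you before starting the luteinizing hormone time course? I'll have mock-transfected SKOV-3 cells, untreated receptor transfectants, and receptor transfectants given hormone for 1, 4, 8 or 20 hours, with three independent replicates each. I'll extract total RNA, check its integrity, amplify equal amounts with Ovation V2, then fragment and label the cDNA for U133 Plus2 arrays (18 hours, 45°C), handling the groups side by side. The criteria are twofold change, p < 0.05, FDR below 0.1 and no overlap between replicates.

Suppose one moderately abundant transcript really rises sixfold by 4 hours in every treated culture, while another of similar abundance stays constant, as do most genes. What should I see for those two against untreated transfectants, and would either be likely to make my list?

Ovation V2 amplifies some transcripts more efficiently than others, and probes differ in how well they hybridize, so could that create or hide a change? It would have to act differently between groups. You're comparing each probe set with itself, using equal amounts of intact RNA handled side by side, so those biases largely cancel. Arrays do compress ratios somewhat, but moderately abundant transcripts should sit clear of both background and saturation.

At 4 hours, I'd expect the induced transcript to read roughly four- to sixfold higher, with cleanly separated replicates, and it should very likely pass all your criteria. The constant one should stay near a ratio of one and miss the list.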